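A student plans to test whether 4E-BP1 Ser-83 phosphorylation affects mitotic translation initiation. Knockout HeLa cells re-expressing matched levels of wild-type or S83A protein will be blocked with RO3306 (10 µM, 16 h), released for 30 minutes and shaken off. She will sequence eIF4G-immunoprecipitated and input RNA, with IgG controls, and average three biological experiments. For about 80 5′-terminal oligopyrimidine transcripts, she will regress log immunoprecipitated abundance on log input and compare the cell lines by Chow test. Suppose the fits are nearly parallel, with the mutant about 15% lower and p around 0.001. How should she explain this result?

She should report that these transcripts show about 15% lower eIF4G association, relative to input, in the averaged mutant data, but that this analysis does not establish a reproducible difference between the lines. The p value of 0.001 cannot be used as evidence that Ser-83 phosphorylation promotes their initiation.

The Chow test asks whether two lines fit the points better than one, judging the improvement against the scatter of transcripts around the fits. It treats the 80 transcripts as independent observations. However, they were measured in the same immunoprecipitates, and terminal oligopyrimidine transcripts are regulated together, responding strongly to mTOR activity, nutrients and stress. A small difference in culture condition, release timing or handling can move the whole group at once. That produces precisely a parallel shift, and averaging the experiments hides how much the shift varies.

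The size of the effect makes this important. A 15% decrease is only about 0.23 log2 units, well within plausible variation between RNA immunoprecipitations. Mutant-to-wild-type ratios of 0.84, 0.85 and 0.86 would give almost the same average as ratios of 0.60, 1.00 and 1.02, although only the first set suggests a consistent effect. Library normalisation can remove overall differences in recovery, but not fluctuations specific to this group, and IgG controls only measure background binding.

She can address this with the data she already has. For each line in each experiment, she should calculate the mean log ratio of immunoprecipitated to input RNA for the 80 transcripts, relative to expression-matched transcripts lacking the motif. She should then plot the three paired differences and estimate their mean and confidence interval, adding experiments if the interval is wide. A consistent decrease would support a modest contribution of Ser-83 to eIF4G association with these messages in mitosis, which is a proxy for initiation. A decrease driven by one experiment would leave the question open.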